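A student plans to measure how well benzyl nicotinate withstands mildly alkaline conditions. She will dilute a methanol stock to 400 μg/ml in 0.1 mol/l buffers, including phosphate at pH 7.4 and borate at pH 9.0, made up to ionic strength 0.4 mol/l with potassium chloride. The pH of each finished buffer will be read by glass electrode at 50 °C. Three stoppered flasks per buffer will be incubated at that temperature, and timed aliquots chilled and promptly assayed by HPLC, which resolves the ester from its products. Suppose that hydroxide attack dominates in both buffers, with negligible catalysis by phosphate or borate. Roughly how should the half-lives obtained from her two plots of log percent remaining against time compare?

If her replicates agreed and her plots were straight, yet the comparison came out wrong, I would look for something that shifts one buffer's rate by a constant factor. Potassium chloride is a candidate, since a salt effect would leave the kinetics looking perfect. However, the primary kinetic salt effect requires two charged reactants, and benzyl nicotinate is neutral at both pH values, its protonated pyridine having a pKa of roughly 3. Smaller medium effects could shift the absolute rates, perhaps by tens of percent, but matching the ionic strength makes them largely cancel in the ratio.

The other candidate is a pH gap that differs from the one she assumes. Borate adjusted to 9.0 at room temperature falls by roughly 0.2 unit at 50 °C, while phosphate barely moves, which would cut the ratio by about a third. Her readings of the finished buffers at 50 °C cover this, provided the electrode is calibrated at that temperature. Later drift should be small, because the ester is only about 1.9 mmol/l against 100 mmol/l buffer, so even complete hydrolysis would lower the pH by just a few hundredths.

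With hydroxide effectively constant in each flask, the loss is pseudo-first-order, and the rate constant is proportional to hydroxide activity. The ion product of water is larger at 50 °C, but that affects both buffers equally. A gap of 1.6 pH units therefore gives a rate ratio of 10^1.6, or about 40.

She should get two straight plots, with the borate one about 40 times steeper, so the half-life at pH 7.4 should be roughly 40 times that at pH 9.0. Each half-life is 0.301 divided by the magnitude of the base-ten slope. If her readings at 50 °C differ from the nominal values, the expected ratio is ten raised to the measured difference.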